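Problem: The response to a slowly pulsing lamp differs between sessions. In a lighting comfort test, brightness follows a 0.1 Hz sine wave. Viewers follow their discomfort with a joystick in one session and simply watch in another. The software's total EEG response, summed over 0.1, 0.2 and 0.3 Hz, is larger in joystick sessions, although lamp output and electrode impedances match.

Likely cause: Continuous rating is synchronized with the lamp and can add harmonic power with little change at the fundamental. The total then rises without any stronger visual response. Support for this is limited and comes from other senses, so check by comparing your sessions at each frequency separately.

Fix: Turn off harmonic summation. Restore a harmonic only if it persists when viewers simply watch, and take its value from that session.

Before rescoring, confirm that the high-pass cutoff is about 0.02 Hz or lower, and look for brief deflections recurring each cycle, which can masquerade as a slow wave. To remove them, apply a 0.5-second moving mean to each trial. Filter a copy of that smoothed trace with a 2-second median and then a Gaussian of 1-second full width at half maximum. Subtract the smoothed trace from the original and add the filtered copy. Treat both sessions alike.

Over whole cycles, score mean log power at 0.1 Hz minus the average of its two neighboring bins. If group scores do not exceed zero, or phase coherence is at chance, report no reliable response.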